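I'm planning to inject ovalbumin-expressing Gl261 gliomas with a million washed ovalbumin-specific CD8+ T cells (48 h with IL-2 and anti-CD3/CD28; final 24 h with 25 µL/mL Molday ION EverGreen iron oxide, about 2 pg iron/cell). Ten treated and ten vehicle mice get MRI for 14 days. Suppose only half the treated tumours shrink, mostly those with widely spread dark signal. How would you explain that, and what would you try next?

My first reading would be that delivery decides the response. T cells have to touch their targets to kill them, so a million cells spread through a tumour can reach far more of it than the same number stuck in one pocket or lost back along the needle track. Widely spread dark signal in the shrinking tumours fits that well, especially if the spread appears before the shrinkage.

What could undo that? I'd wonder whether the iron had harmed the cells, leaving a weakened therapy that only sometimes works. That would require the label to cut survival, cytokine output or killing substantially. But about 2 pg per cell is a modest load, the coated particles sit mostly in endosomes and dissolve slowly, and the excess is washed away after a day. Activated T cells generally tolerate that sort of labelling, and each division reduces their load. Also, every treated mouse gets cells labelled the same way, so a small loss of potency would apply to responders and non-responders alike. It wouldn't explain why response follows distribution. Assuming the vehicle tumours keep growing, the regressions themselves show that labelled cells can do the job. I wouldn't change the label.

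Next I'd use the first post-injection scans to measure the fraction of each tumour covered by new dark signal, and relate that to later volume change, allowing for starting size. Early scans are the most informative, before division and cell turnover blur the link between iron and T cells. Then I'd randomise size-matched mice to the same million cells given either as one deposit or slowly across several sites, pausing before withdrawing the needle. Better coverage and more regressions with distributed dosing would turn a suggestive association in ten mice into evidence of cause.

Uneven coverage remains the best explanation, and improving delivery is what I'd try.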